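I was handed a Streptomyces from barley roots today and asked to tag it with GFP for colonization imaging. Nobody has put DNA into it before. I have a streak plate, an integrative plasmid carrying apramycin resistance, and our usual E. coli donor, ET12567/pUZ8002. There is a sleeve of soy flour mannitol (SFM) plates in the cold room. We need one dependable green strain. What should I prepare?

Using only that sleeve is tempting, but a strain can thrive on SFM and yield no exconjugants there, while yielding plenty on casein starch agar. I could lose weeks adjusting ratios on the wrong plates. The cause is unknown and the evidence is narrow, so I will run both from the start.

1. I will make casein starch agar with 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, at pH 7.

2. I will grow the isolate for seven days on this, SFM and ISP4 at 30, 35 and 40 °C, then harvest the best-sporulating culture. Good sporulation does not guarantee good mating.

3. My mating plates will be SFM, casein starch and, if it sporulated better there, ISP4, all containing 10 mM MgCl₂.

4. I will borrow S17-1 as a second donor. It methylates DNA, but unless my isolate restricts that, it could give upwards of ten times more colonies. Each agar gets both donors and a plasmid-free control, which should yield nothing.

5. Spores get ten minutes at 50 °C and two hours in broth at 37 °C. I will mix 10⁷ and 10⁸ spores separately with 10⁷–10⁸ washed donors.

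6. After 14–20 hours at 30 °C, I will overlay with nalidixic acid and apramycin, each at 50 µg/mL of total plate volume, having checked that these levels suit my isolate.

7. Plates stay for ten days or longer. Magnesium can turn exconjugants creamy, shiny and bald, so I will restreak such colonies under selection without added magnesium or calcium.

8. I will record counts and exconjugants per recipient colony-forming unit, choosing by count because I only need a strain.

9. I will amplify both junctions, check that the empty attachment site is gone, and image beside the wild type to allow for autofluorescence.

If spores disappoint, my fallback is unheated, homogenized young mycelium with 60 mM CaCl₂.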